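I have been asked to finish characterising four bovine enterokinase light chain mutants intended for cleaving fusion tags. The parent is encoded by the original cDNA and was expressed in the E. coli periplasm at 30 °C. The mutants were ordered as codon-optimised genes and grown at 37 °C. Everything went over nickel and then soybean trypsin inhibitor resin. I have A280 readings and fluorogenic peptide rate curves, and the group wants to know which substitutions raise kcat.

Before ranking anything, I need to ask what else changed along with the amino acids. Both codons and temperature did, and these can move an identical protein's apparent kcat severalfold. Doesn't the inhibitor column take care of that? No, because an impaired molecule may still bind, and A280 will count it. Even a threefold gain would be unassignable.

I will therefore rebuild the mutants in the parent cDNA, touching only the mutated codons. I will purify the parent from 30 °C and 37 °C cultures and adopt whichever temperature gives higher specific activity. Host, induction and purification stay fixed too, and poor producers simply get more flasks.

Each protein needs independent preparations, whose spread is my yardstick. Where titration is possible, I will calculate kcat = Vmax/[active sites] and report the active fraction. Any winner gets remade beside the parent at the other temperature to see whether their ratio holds.

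The evidence for this effect is narrow, and misfolding is only the likely cause, so I cannot correct the old numbers. I will label them apparent constants, with mutation and expression confounded.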